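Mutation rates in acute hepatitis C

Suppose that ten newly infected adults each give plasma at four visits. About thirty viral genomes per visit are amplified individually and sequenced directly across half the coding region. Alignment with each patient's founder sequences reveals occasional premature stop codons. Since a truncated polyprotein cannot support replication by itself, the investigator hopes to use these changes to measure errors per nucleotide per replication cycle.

The quantity to count is the number of independent mutations. A tally of stop-bearing genomes assumes that each dies without descendants, yet some persist, probably because intact genomes in the same cell provide the missing proteins. One error can then be scored repeatedly.

First screen tryptophan codons for excess guanine-to-adenine changes in APOBEC3-preferred contexts. If editing is present, analyse its targets separately, merging their repeats only with evidence of common descent.

For the remaining sites, pool every visit from a patient and group stops by position and substitution. **Each group counts once, even when its members were collected weeks apart.** With samples this small and ordinary polymerase error rates, coincidental matches are negligible. Matches in different patients, or clearly different founder lineages, count separately.

With N events, μ = 3N/T, assuming equally likely substitutions. Here T sums the possible stop-creating substitutions over all scored genomes, identical ones included. Report an exact Poisson interval, the repeats and the unmerged estimate. Some upward bias probably remains from inherited stops seen only once and from reverse transcription errors.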